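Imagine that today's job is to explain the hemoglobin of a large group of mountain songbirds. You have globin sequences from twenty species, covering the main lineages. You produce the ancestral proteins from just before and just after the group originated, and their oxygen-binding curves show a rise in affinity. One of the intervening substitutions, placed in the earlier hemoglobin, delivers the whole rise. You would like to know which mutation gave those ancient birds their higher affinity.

It is tempting to stop, but you measured an effect and only inferred a date. Powerful residues can evolve repeatedly. If your sampled birds acquired this one separately, reconstruction can push it back into an ancestor that never had it. Working out whether that happened takes six steps.

First, and most important, gather every usable homolog, including sequences from transcriptomes. Having each main lineage represented is insufficient. You need depth within them, particularly their earliest branches, along with close outgroups.

Second, estimate the tree and both ancestors afresh, and write a new list of substitutions. Testing everything on the old list cannot help if the true cause was missing from it.

Third, map each candidate across the tree, read its posterior probabilities at both nodes, and count its origins. Be suspicious when early branches lack a residue that separate nested clades possess. Repeat with progressively larger subsamples and watch whether its position settles.

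Fourth, inspect the codons. Where a replacement requires two or three nucleotide changes, look for birds with intermediate residues. That distance raises a question without ruling the replacement out.

Fifth, put the revised candidates into the revised earlier hemoglobin and measure binding. If there are too many, begin with those within about 10 angstroms of the ligand and retained by most descendants. Try combinations to detect interactions, and retest the strongest candidate in another reconstruction. Remember that reconstructions from one alignment share its blind spots, and that matching oxygen curves can conceal different mutational histories.

Sixth, name a likely historical cause only if both timing and effect hold up. Until then, say that the substitution is sufficient in this background and that its timing depends on present sampling.

The evidence behind this warning comes from a single enzyme family, so I cannot give you an error rate or a safe number of birds. Your first answer may be right, and if dense sampling supports one origin, little concern remains.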